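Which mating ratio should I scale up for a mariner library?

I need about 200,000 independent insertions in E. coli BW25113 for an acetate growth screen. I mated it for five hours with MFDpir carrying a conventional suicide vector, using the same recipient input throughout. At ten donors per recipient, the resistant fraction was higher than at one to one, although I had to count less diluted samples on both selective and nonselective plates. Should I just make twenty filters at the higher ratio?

Picking the higher resistant fraction could give you the smaller library. Its denominator includes only survivors, and your dilutions suggest that both survivors and mutants became scarcer. If the fraction doubles while survival drops tenfold, you collect a fifth as many mutants.

The likely cause is lethal zygosis. Your vector provides no entry exclusion, so the donors' RP4 machinery keeps engaging cells that have already received it, sometimes fatally.

The main remedy is to make the incoming DNA express trbK, RP4's exclusion gene. With a promoter and ribosome-binding site active in BW25113, it takes only a few hundred bases. Leaving it behind in MFDpir will not work.

Inside the transposon is the proven location, but every mutant then keeps the gene, which might affect growth on acetate or later RP4 matings. If you need neutral insertions, compare that construct with one carrying trbK on the backbone. Backbone protection ought to be transient and has yet to be demonstrated.

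Make sure the DNA survives arrival as well. BW25113 lacks EcoKI restriction, but in other recipients you should remove or methylate restriction sites and avoid CRISPR targets. Otherwise cells face the donors without making TrbK.

Next, run triplicate matings with and without trbK at 1:1, 10:1 and any other ratio you intend to use. Keep time and recipient numbers constant, and add donor-free filters. Omit diaminopimelic acid from the counting plates to eliminate donors, and count total and resistant recipients.

Calculate survival as viable recipients after mating divided by viable recipients on donor-free filters. If it sinks at 10:1 and trbK restores it, you have your explanation. Choose the condition with the most mutants per filter, cutting donors or time if killing continues.

Only then tune transposase expression, because protection alone may merely stop the decline. Verify your 200,000 by sequencing unique junctions.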